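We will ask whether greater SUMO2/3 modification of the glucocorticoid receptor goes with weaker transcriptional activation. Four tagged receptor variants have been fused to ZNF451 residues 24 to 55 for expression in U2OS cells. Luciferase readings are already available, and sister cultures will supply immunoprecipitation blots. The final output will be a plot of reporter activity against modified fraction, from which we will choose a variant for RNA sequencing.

**Primary samples.** Cultures for blotting will receive no MG132. Adding it to preserve conjugates can instead suppress module-driven modification, probably by exhausting free SUMO2/3. We would then attribute the observed repression to less modification than the reporter cells actually had.

**Reference.** Each variant's reporter activity will be divided by that of a matching fusion mutated in both SUMO-interacting motifs, with new readings collected as needed. A single mutant may still modify and repress its target, concealing part of the effect. Unfused receptor will also be included.

**Calculation.** For each immunoprecipitate, R will equal SUMO2/3 intensity over tag intensity. We will plot relative activity against R divided by the R of noncleavable receptor-SUMO2, recognizing that multiple SUMOs exaggerate this fraction. Signals must disappear after 5 µM ML792 for four hours to count as conjugates.

**Sensitivity check.** Findings on proteasome inhibition are sparse and inconsistent across groups. We will separately compare vehicle, MG132, cycloheximide (30 µg/mL, begun 30 minutes earlier) and both drugs, recording R, total fusion, ubiquitin conjugates and free SUMO2/3.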